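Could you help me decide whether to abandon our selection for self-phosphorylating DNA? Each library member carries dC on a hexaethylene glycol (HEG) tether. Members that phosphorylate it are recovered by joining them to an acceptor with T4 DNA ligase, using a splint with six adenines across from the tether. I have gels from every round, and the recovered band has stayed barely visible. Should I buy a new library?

Keep the library until you have tested capture, because your splint could be losing active molecules. Bases opposite HEG must fit its reach or loop out. Six adenines tend to stack beyond that reach, giving tens of times less ligation than six thymidines, which can loop. Switch to two thymidines, matching HEG's typical 19 Å span. This guidance comes from a short model junction, so compare both splints on a deliberately phosphorylated version of your construct. Once that control ligates well, reassay your saved pools and judge the library from those results.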